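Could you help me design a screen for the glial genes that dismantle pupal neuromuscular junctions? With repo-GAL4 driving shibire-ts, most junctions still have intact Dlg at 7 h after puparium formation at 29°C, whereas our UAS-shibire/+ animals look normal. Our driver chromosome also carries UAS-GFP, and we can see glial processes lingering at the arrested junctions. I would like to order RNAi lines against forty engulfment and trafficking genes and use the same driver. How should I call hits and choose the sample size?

Cross your GFP-carrying driver to the background strain and measure its arrest rate before ordering the lines. Without shibire, repo-GAL4 stocks can leave half or more of junctions intact under these conditions. That could explain most of your starting phenotype and make all forty knockdowns look like hits against UAS-only controls. Lingering glia do not settle the matter, because they can also accompany driver-only arrest. The evidence comes from a single laboratory, so your own baseline must decide.

1. Set up driver × background, driver × UAS-shibire and UAS-shibire × background together. Use the exact recombinant intended for the screen.
2. Start testing another glial driver alone, such as Gliotactin-GAL4.
3. Rear everything at 18°C and transfer white prepupae to 29°C together. Check landmarks for general developmental delay.
4. At 7 h, score muscle 4 in A3 blind. Unbroken Dlg around boutons with no filopodia counts as postsynaptic arrest. Tally presynaptic arrest separately, requiring at least two distinct, linked HRP-positive boutons. Image glia at 2-5 h, since they have mostly withdrawn by 5 h.
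5. Take the experimental arrest proportion minus the larger control proportion, and bootstrap by animal for its confidence interval.
6. Keep the driver if its baseline is near zero. If it is high, backcross or replace it and measure again. The largest possible excess is 100% minus the baseline, whatever your sample size.
7. If a convincing excess remains, size the screen using your measured baseline, the variation between animals and the smallest excess worth pursuing.
8. Include driver-only animals in every batch under the RNAi rearing conditions. Call provisional hits against them, allowing for forty comparisons, then retest with UAS-only controls and an independent driver with a low baseline.

I would also broaden the gene list, because even a confirmed shibire effect would not show that glia act by engulfment.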